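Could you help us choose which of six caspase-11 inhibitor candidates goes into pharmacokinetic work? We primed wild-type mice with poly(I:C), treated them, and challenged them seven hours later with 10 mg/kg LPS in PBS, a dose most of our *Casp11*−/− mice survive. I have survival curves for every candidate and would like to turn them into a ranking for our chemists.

Hold the ranking until you know whether that challenge kills primed *Tlr4*−/− mice. Death at moderate doses can require both TLR4 and caspase-11 despite priming, so your curves could steer the chemists toward a TLR4 blocker.

Pilot doses around 25 mg/kg in PBS in primed wild-type, *Tlr4*−/− and *Casp11*−/− mice. That starting figure rests on one colony, so yours may differ. Take the lowest dose that reliably brings *Tlr4*−/− mice to humane endpoints while *Casp11*−/− mice still fare better. Watch beyond 48 hours, because mice without TLR4 decline later. If no dose qualifies, survival cannot rank caspase-11 inhibition.

Retest candidates against vehicle in both wild-type and *Tlr4*−/− mice, sizing log-rank comparisons from the pilot survival times. Expect only about a quarter of concurrent *Casp11*−/− controls to survive, and a selective inhibitor to do no better. Resist lowering the dose to spread the candidates out.

Advance those that protect without TLR4 and also show activity in a caspase-11 binding or enzyme assay, since blocking gasdermin D could rescue mice too.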